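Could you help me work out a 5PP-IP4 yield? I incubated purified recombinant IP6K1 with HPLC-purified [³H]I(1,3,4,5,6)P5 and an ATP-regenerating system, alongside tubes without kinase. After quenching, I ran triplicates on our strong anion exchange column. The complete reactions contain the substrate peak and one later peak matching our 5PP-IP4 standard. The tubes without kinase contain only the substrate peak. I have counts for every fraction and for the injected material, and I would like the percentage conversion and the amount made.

You can count the whole product peak as 5PP-IP4.

That assignment needs more care in extracts of [³H]inositol-labeled cells. There, the peak can be largely IP6K-dependent, yet an unidentified species remains at the same position after complete IP6K loss. An earlier peak of I(2,3,4,5,6)P5 or its enantiomer also rises and must be integrated separately. Your only source of label is one purified substrate, and your blank has nothing at the product position, so the ordinary calculation applies.

1. Subtract counter background from each fraction. If counting efficiency changes along the salt gradient, convert the counts to disintegrations per minute.
2. Set one window around the substrate and another around the product, using the standard as a guide. Apply the same boundaries to the blanks, allowing for any drift in retention time.
3. Sum the substrate window to obtain S and the product window to obtain P.
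4. Compare S + P with the radioactivity injected. The values should agree reasonably well, since selective loss of either compound would bias the yield.
5. Calculate the fraction converted as P/(S + P), and multiply by 100 for a percentage. The tritium stays on the inositol ring during phosphorylation, so substrate and product have the same specific activity.
6. Multiply that fraction by the starting amount of IP5 in the reaction, including any unlabeled carrier. This gives the amount of 5PP-IP4 made.
7. Work through each replicate separately, then report the mean and standard deviation with the enzyme amount, incubation time and temperature.

If you later want a rate, collect a time course and use the early interval in which product accumulates linearly. For an endpoint yield, the data you already have are sufficient, and you need neither knockout cells nor a correction for co-eluting material.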